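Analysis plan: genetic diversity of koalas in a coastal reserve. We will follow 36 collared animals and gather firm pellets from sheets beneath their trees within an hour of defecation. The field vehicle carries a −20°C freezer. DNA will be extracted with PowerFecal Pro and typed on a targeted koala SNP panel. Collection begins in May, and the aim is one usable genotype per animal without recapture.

These pellets will reach us fresh, with host cells on the surface that can be washed off before freezing. Freezing them dry and shaving them later can leave about two thirds of loci uncalled, whereas a shaken wash can approach tissue call rates.

Collectors will place each pellet in a roomy tube holding 800 µL of CD1 lysis buffer and shake it without breaking it. Soaking alone helps little. They will remove the pellet and immediately freeze the wash at −20°C. It will travel frozen, and within a month the liquid alone will enter the kit's first step.

A pilot on replicate pellets will fix shaking time and force for all collectors. It will also check performance here, since the supporting evidence is limited.

For each sample, we will calculate missingness as uncalled loci divided by panel loci. Total DNA yield will not decide inclusion, because it includes microbes and food. We will report mean missingness, the worst samples and the fraction passing a preset threshold. Agreement between duplicate pellets will be used to assess wrong calls.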